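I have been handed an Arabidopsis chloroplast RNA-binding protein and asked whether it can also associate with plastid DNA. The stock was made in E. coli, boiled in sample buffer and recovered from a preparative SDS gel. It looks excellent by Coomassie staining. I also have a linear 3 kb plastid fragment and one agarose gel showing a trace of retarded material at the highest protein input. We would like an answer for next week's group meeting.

I cannot interpret that trace yet. Coomassie tells me about protein purity, but bacterial RNA and DNA can both come through SDS and electro-elution. RNA could suppress the shift, probably by covering the binding surface, and DNA could imitate one. My key experiment is to see whether removing RNA changes the titration.

First, I will incubate three 500 ng samples for 30 minutes at 37°C with buffer, 2 units of DNase I, or 0.5 units of RNase A plus 20 units of T1. Stained 1% agarose will show which enzyme removes which band.

Next, I will set aside RNase-free stock for RNA-binding controls and divide the rest. One half gets the lowest RNase dose that clears the RNA, and the other gets a mock incubation. DNase stays out because it would destroy my probe.

I must then check that the treated protein remains in the supernatant after spinning, shows no RNA on a gel, and has an A260/280 near 0.5–0.7 once digestion products are removed. If it precipitates or retains RNA, I will try anion exchange or on-column 4–8 M urea washes with refolding. Their effect on DNA binding is untested, so I would need to measure it.

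I will titrate 0.1–0.8 µg of each half against 10–15 ng of probe for 30 minutes at 37°C, adjusting until the series spans the shift. The aliquots must be equally old, since RNA can decay in the refrigerator. My controls are probe alone, probe with each carried-over RNase concentration, and both halves without probe. RNase A can bind DNA, and contaminating DNA can run more slowly after RNA digestion.

I will accept binding if free probe disappears as protein rises, the shifted band is missing without probe, and RNase alone does nothing. That would still leave sequence specificity and binding inside chloroplasts open.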